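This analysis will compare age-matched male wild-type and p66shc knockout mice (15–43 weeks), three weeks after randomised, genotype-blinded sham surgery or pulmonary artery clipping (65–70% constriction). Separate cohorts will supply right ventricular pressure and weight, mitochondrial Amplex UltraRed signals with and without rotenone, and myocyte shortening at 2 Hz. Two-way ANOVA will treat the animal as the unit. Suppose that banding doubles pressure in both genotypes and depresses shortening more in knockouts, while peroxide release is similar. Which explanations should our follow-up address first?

I start from the usual expectation that p66shc promotes mitochondrial peroxide production, so deleting it should protect a stressed ventricle. Here the knockout cells do worse and peroxide release is unchanged. Assuming the genotype-by-surgery interaction supports that difference, I need an explanation for poorer contraction under comparable overload.

Could the knockouts simply have received a heavier load? Pressure depends on flow as well as obstruction, so a weakening ventricle can conceal a tighter band. But that would require a systematic difference despite blinded, standardised clipping and matched pressures. I think it unlikely, and ventricular and body weights will help check it.

I also wonder what the peroxide assay can see. Isolated mitochondria have lost their cytosolic signalling and workload, and rotenone probes electron leak under imposed conditions. Similar signals argue against a large, persistent change in mitochondrial peroxide release, although they leave local or non-mitochondrial oxidants open. That limits my wording without giving me a positive reason to pursue oxidants first.

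Then there is cell isolation, since banded, fibrotic ventricles digest differently and only surviving myocytes get measured. Losing the sickest cells would tend to hide a deficit, however, so I would suspect an artefact only if yields or viability differed markedly between the banded genotypes.

I would therefore read this as p66shc loss impairing myocyte adaptation to pressure overload, with no evidence that mitochondrial peroxide is responsible. My first follow-up would record calcium transients alongside sarcomere shortening at 2 Hz, with caffeine to assess sarcoplasmic reticulum load. Smaller or slower transients would direct me to calcium entry, release and SERCA2a–phospholamban function, while normal transients with weak shortening would point to myofilament responsiveness or cell stiffness. Mitochondrial respiration and ATP supply would come next, with echocardiography to establish whether the cellular deficit reaches the whole ventricle.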